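How far can you trust a marker's reputation? The mouse line Aldh1l1-CreERT2 is known for deleting genes in astrocytes, support cells of the brain. Yet it can also act in Schwann cells around tongue nerves, so an effect arising there may be credited to the wrong cells.

Microbiologists meet something similar when they recognise an inoculated Staphylococcus aureus strain by seven conserved genes. Purchased mice can already carry bacteria that match at all seven, making failed colonisation look successful. In both cases, the label covers an unexamined population, whose behaviour goes on the wrong account.

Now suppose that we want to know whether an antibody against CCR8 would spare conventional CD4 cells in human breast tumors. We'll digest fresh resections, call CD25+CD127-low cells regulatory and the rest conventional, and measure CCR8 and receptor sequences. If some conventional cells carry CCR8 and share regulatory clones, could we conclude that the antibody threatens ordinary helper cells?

Not yet. Like the driver line and the seven genes, retained CD127 is being trusted to exclude a population, here regulatory cells, or Tregs. If it fails, their properties get attributed to helpers, and we might abandon a useful antibody.

The analogy only tells us to look. The particular finding, from just a few breast tumors, is that CD25+CD127+ cells can express an activated Treg program and join in much of the clone sharing. Counting them as conventional can inflate both CCR8 positivity and overlap.

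Unlike resident bacteria, they may be an intermediate, so don't discard them. Separate them from CD25-negative and CD25+CD127-low cells, compare FOXP3, LAYN and CTLA4 within each tumor, and report CCR8 and clone sharing for all three groups.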